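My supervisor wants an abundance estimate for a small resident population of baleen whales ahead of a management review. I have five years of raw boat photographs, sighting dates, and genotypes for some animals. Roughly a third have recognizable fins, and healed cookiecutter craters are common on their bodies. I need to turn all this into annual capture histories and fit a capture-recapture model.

The estimate depends first on recognizing returning whales. If I split one animal into two identities, I lose a recapture and push abundance upward. Starting with only close, side-on fin portraits invites that error, because craters can be easier to read on an approaching or departing whale.

So I will resolve identities using all legible frames, however angled, distant, or partial, and retain clear unmarked animals too. Body images get a rating for focus and contrast. A second rating adds angle and fin visibility and governs fin comparisons only. Every match needs two examiners, a conspicuous feature, and multiple body marks if the fin is plain.

Only then will I draw the model's subset, applying consistent quality criteria regardless of how well marked a whale is. Otherwise heavily scarred animals would be captured more readily than others.

I cannot assume how much oblique views will help, since the evidence is observational. I will rematch a portion without them, check for duplicates against the genotypes, and use distinctive-finned whales to see whether scars last across our years.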